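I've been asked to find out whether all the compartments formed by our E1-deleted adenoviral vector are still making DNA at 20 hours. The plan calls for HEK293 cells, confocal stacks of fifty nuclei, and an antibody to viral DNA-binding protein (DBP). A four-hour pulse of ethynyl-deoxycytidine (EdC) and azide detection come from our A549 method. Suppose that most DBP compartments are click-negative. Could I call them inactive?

What would I really be measuring? A spot lights up only if DNA is being made and the cell has turned my additive into something a polymerase can use. My evidence for that second condition comes from different cells. Acceptance of an unnatural precursor can vary between lines, probably with the substrate range of the activating enzymes, and a line that rejects it looks just like one making no DNA.

So HEK293 metabolism stands between replication and my image, and any shortfall will inflate the inactive count. I could end up describing a shutdown that doesn't exist. Reasoning alone wouldn't tell me which lines are affected, but this one is known: EdC gives no useful adenoviral labeling in HEK293 or HER911, while replication carries on. Negative compartments would tell me nothing.

I'll use 5-vinyl-2′-deoxyuridine (VdU) at 50 µM from 16 to 20 hours. Ordinary tetrazine dyes fail to detect it, so I must order the intercalating one, acridine orange–6-methyl-tetrazine. After fixing, quenching, permeabilizing and staining DBP in far-red, I'll apply fresh probe at 50 µM in PBS for four hours at 37°C. Infected cells given probe without VdU will set my threshold. I'll start classifying individual compartments only once a pilot coverslip shows signal that clears it and coincides with DBP.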